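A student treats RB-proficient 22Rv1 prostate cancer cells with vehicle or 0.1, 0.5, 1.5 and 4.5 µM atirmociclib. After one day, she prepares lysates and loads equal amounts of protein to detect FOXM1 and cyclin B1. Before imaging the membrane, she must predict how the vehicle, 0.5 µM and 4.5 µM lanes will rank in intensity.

Predict a partial rebound at the top dose, using the drug's whole CDK profile.

1. How should the lanes rank? Vehicle should be darkest, 4.5 µM probably intermediate and 0.5 µM faintest.

2. Why might more drug leave more protein? Micromolar doses can exhaust atirmociclib's few-hundred-fold selectivity over CDK1 and CDK2. Cells may then stop in G2/M, where both proteins abound, instead of G1.

3. How can she test this unproven explanation? She should look for G2/M accumulation by DNA-content analysis and for inhibited growth in RB-deficient cells at 4.5 µM.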